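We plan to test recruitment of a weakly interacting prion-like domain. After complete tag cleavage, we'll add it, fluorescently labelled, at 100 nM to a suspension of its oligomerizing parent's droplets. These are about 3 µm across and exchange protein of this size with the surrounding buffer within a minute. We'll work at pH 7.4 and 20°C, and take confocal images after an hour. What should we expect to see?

An early reading on a feeble interactor raises the question of whether a negative would just mean an unfinished process. That matters when such domains must form droplets on their own. They can stay clear for 10–12 hours after cleavage, probably because starting a new phase is slow, and so seem unable to condense.

But there has to be a slow step for the reading to miss. Your dense phase already exists, and the labelled domain need only diffuse into it. With exchange taking under a minute, an hour is ample.

Go ahead as planned. If the domain is recruited, expect droplets brighter than their surroundings. If they are equally bright or darker, you can report no enrichment under these conditions. The size of any enrichment has to be measured, so subtract background, divide the intensity in droplet centres by that in the surrounding solution, and report that ratio from your one-hour images.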